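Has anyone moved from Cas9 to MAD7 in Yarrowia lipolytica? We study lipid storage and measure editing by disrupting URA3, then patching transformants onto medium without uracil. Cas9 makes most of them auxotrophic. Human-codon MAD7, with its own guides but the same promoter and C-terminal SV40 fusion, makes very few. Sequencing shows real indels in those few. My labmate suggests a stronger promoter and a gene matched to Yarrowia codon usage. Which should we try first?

Before either, test the nuclear localization signal. Your indels show that MAD7 can cut, but a signal that is adequate for one nuclease may serve another badly.

The reason to suspect this comes from Komagataella phaffii. There, human-codon MAD7 can go from rare disruption to editing around half the colonies at a favorable locus when the native Set7 signal replaces SV40. Matching host codon usage can instead leave you with hardly any transformants or edits. Toxicity from excess nuclear enzyme is a possible, untested explanation, so more expression is no sure remedy.

Set up a small grid. Use SV40 and one or two signals from Yarrowia nuclear proteins as rows, and your available MAD7 coding sequences as columns. Give every construct a single C-terminal signal, and hold the promoter and guide fixed. Fill the whole grid, because recoding can change which signal performs best. Count the transformants, patch 40–70 at random from each construct, and retest the leader on other genes.

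Keep SV40 as a real contender. The evidence is limited even in K. phaffii, and a native signal need not win in Yarrowia.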